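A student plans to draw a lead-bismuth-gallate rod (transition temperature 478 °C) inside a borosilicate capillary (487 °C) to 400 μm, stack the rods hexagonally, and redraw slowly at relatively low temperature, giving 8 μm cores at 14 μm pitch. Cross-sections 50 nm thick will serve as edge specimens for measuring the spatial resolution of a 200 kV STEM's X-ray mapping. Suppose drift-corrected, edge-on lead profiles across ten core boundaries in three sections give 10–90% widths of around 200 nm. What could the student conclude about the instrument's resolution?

The important detail is that this edge was made by holding two chemically different glasses in contact while both were soft enough to flow, and doing so twice. An edge measures resolution only if its own width is much smaller than the instrument's blur, or is independently known. During drawing, lead and bismuth can move into the borosilicate while its components move the other way, leaving a graded boundary.

Only a little diffusion is needed. For a simple diffusion profile, the 10–90% width is about 3.6√(Dt). Taking a rough hot time of ten minutes, a diffusion coefficient of only about 5 × 10⁻¹⁸ m²/s would give 200 nm, which is entirely plausible in softened glass. A relatively low drawing temperature reduces diffusion, but it must still be well above both transition temperatures, and drawing slowly allows more time. Such a layer would hardly matter for guiding light through an 8 μm core, but it is very wide for an electron probe.

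A 200 kV STEM typically uses a probe of roughly a nanometre to a few nanometres for mapping. Scattering through 50 nm of even this heavy glass should bring the total blur to only roughly 5–10 nm. Drift and tilt have been controlled. Since independent widths add approximately in quadrature, a 10 nm instrumental contribution would alter a 200 nm profile by less than 1 nm. Agreement among ten boundaries would simply reflect their shared thermal history.

The student can therefore conclude only that the resolution is no worse than about 200 nm, and it is probably far better. The profiles most likely measure the interdiffusion zone in the glass. To measure the instrument, the student should use a known abrupt interface, such as epitaxial AlAs/GaAs, viewed edge-on at a similar thickness and with the same beam settings.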